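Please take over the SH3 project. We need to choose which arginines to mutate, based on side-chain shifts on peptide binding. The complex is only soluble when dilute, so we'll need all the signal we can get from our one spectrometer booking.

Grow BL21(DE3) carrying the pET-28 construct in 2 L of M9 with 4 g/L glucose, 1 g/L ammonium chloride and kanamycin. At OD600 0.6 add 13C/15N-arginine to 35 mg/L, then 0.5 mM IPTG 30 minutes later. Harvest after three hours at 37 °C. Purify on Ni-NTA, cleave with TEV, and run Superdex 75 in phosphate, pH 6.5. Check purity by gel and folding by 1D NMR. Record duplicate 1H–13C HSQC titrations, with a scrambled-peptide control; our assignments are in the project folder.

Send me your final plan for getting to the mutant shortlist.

What happens to the labelled arginine once the cells meet it? BL21(DE3) can make its own, but it will import the supplement and turn down synthesis while the supply lasts. The thirty-minute lead should therefore give good labelling at induction. However, the cells spend arginine on all their proteins and on polyamines, and they keep growing for three more hours.

As a rough estimate, one OD unit represents 0.4 g/L of dry cells, containing about 5% arginine, so each unit of growth consumes around 20 mg/L. Growing from 0.6 to about 2 would take nearly 30 mg/L before counting polyamines or breakdown. That leaves almost no margin at 35 mg/L. When the supply runs low, the cells will resume making arginine from unlabelled glucose and ammonium, and SH3 synthesis will continue. The protein would look fine by gel and 1D NMR, yet part of it would be essentially invisible in the HSQC. With a dilute complex, I cannot recover that signal by concentrating.

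I am less worried about label spreading to other residues, because plentiful ammonium and glucose suppress the main arginine breakdown pathway. An auxotroph therefore seems unnecessary. Phosphate at pH 6.5 suits carbon-bound protons, which do not exchange with water. Arginine side-chain peaks can overlap, but the existing assignments show which are usable, and the scrambled peptide addresses nonspecific binding.

My final plan keeps the workflow with two changes. First, I would raise the labelled arginine to roughly 200 mg/L, added at the same point. Second, I would check incorporation by intact mass before the booking, aiming for at least 90% and allowing time to regrow. I am fairly confident that the original dose risks avoidable signal loss, though its size depends on growth. I would then run the duplicate titrations and shortlist resolved arginines showing reproducible, dose-dependent shifts absent with scrambled peptide, treating them as candidates for mutation because shifts can also arise indirectly.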